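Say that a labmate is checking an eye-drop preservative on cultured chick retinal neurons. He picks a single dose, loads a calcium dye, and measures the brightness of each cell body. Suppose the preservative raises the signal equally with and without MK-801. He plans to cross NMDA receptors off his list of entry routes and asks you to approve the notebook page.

He has shown only that the somatic signal resists MK-801 at one dose. Some neurons in culture can take up calcium through NMDA receptors without it registering there, so his retinal cells deserve a direct test.

Ask for a dose series, with ⁴⁵Ca uptake wherever imaging shows no block. He should calculate preservative-evoked uptake with and without MK-801, subtracting blocker-only and vehicle wells respectively, as MK-801 can depress uptake by itself. Less evoked uptake with MK-801 means imaging missed influx. For now, have him mark the route "unresolved" and keep it listed.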